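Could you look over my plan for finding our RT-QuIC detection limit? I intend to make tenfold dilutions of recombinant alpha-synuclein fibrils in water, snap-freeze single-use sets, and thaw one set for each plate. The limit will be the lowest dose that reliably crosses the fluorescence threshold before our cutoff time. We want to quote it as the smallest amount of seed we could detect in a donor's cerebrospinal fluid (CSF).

Build the series in seed-negative CSF, and freeze it as you freeze your specimens. There is an RT-QuIC assay in which recombinant fibrils in water reach threshold markedly earlier after one freeze, particularly at the low doses that decide a detection limit. Fibrils in CSF show no obvious shift there. Your thawed water sets could therefore beat the cutoff at doses that would miss it unfrozen.

Even fresh water is a poor substitute for CSF, which speeds seeding in one assay and strongly inhibits it in another. The same dose can also cross threshold hours apart in different donors' fluid.

1. Choose CSF free of blood, since slight contamination adds hours to the lag.
2. Spike one low dose into several donors' seed-negative CSF, with water alongside. This reveals the donor spread, although it cannot remove it.
3. Set a run length that accommodates the slowest donor.
4. Run your tenfold CSF series in replicate with unseeded controls, and test the lowest reliable dose in each donor's fluid.

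Patient seeds may survive storage differently, so quote the result as the limit for recombinant fibrils in CSF, together with its range across donors.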